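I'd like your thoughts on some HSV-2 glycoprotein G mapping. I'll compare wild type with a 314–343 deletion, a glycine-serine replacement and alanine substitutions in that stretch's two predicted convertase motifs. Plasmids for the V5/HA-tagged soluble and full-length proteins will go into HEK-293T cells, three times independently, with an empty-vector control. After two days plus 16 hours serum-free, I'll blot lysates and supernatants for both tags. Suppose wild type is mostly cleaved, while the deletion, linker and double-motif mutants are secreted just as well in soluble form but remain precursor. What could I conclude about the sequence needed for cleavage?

Let's ask what separates our mutants from wild type besides the cleavage sequence. The deletion shortens the protein, so alone it could just reflect altered spacing. The linker restores a flexible spacer without restoring cleavage, and the double-motif mutant gives the same result with far fewer changes. Together they point to the motif residues.

Could the mutants misfold and never reach the protease? Convertases act mainly in the trans-Golgi and beyond, so retention in the endoplasmic reticulum would mimic a lost site. But retention would have to be nearly complete to explain this, and our soluble mutants are secreted as well as wild type. They travel the route and emerge uncut. That evidence is direct for the soluble forms, and matching full-length blots would extend it to the membrane-bound protein. Comparing precursor with products for each tag also avoids differences between the antibodies.

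What about HEK-293T cells processing the protein unusually? The cell background is shared, so it cannot by itself create the difference between constructs. It wouldn't cancel if another cell type had a protease that cut elsewhere. However, these are human cells with ordinary furin-family activity, and that machinery is widespread. Overexpression could saturate it, but wild type is mostly cleaved, so capacity is adequate. Cell type might shift efficiency, but we have no particular reason to expect a different sequence requirement.

We can conclude that efficient cleavage in these cells requires sequence within 314–343, specifically at least one intact predicted convertase motif, and that failed secretion doesn't explain the loss. The single-motif mutants settle the rest: if each is still cut, the motifs are redundant, and if only one blocks cleavage, that is the main site. This fits processing by a furin-like convertase, although it doesn't identify the enzyme or the exact bond, or show that the stretch is sufficient alone.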